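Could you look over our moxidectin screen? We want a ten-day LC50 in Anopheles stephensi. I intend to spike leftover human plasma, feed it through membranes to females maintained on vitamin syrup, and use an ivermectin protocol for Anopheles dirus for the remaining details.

Spike fresh whole blood instead. With ivermectin, plasma reduces killing in An. dirus but increases it in An. minimus, while controls look normal. Neither species tells you which way yours would err.

Limit vitamins to the 48 hours following emergence, using 5% syrup plus 5% sucrose, then give 10% sucrose alone. This seems to support survival while avoiding most of the LC50 inflation that longer supplementation can cause.

Neither effect is established for your drug and species, so pilot sucrose-only females alongside, and compare plasma with blood before ever substituting it.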